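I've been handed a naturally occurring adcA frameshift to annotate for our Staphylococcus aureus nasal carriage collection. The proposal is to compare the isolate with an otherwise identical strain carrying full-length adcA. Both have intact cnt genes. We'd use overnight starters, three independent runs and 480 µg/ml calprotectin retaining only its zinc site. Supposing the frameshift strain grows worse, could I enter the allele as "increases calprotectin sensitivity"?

The entry would name one protein, while the test would use a derivative missing half its binding sites. I tend to think of such derivatives as asking the same question with fewer distractions. Yet the missing site had a job, and leaving it undone changes the conditions. A loss that cells usually compensate for may become costly if the new conditions weaken the compensation.

For this isolate, the compensation is Cnt, bringing in zinc on staphylopine. The undone job is mopping up manganese and iron, and one or both probably interfere with that route. Even complete loss of AdcA can go unnoticed under native protein at this dose while showing clearly under the zinc-only form. I might label the allele as sensitising, and send colleagues hunting for how its carriers survive a handicap they don't have.

Poor growth would justify only "reduces growth when zinc is withheld and other metals remain available". The variant is a different metal environment, and the broader annotation requires wild-type calprotectin. I'll titrate that from no effect to strong inhibition of the full-length strain, with added manganese and zinc fixed at 1 µM each, and compare blanked densities as fractions of each strain's untreated value. I'll enter "increases calprotectin sensitivity" only if the frameshift strain falls behind in that series, and record the doses at which it does.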